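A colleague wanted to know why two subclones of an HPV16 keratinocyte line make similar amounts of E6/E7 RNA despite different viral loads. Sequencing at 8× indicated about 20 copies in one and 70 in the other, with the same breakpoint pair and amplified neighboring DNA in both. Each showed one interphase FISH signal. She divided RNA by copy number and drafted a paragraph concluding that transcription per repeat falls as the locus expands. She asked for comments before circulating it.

Review: The denominator assumes that every viral genome lies in the mapped array. Either subclone could also carry a virus-only tandem array. Its two host junctions might go unsampled at 8×, whereas the junctions of a virus-host repeat are amplified and readily found. One FISH signal can conceal a nearby or faint second array. The locus counts could therefore be slightly or severalfold too high. I would request the following, on passages matching the RNA.

1. Calculate total copies as ploidy × viral depth / baseline host depth. Do likewise for the amplified flank and subtract unamplified alleles. Surplus virus suggests another array, although a match would not rule one out.

2. Run Southern blots with a viral probe. An enzyme with no viral site checks for episomes. An enzyme with one site releases 7.9 kb units from episomes and head-to-tail repeats, and predictable junction fragments from alternating repeats. Calculate f as junction signal divided by total signal. The better denominator is f × total copies, and this correction matters most.

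3. Perform fiber-FISH on combed DNA with contrasting viral and flanking probes and a counterstain. Classify every virus-positive fiber, aiming for a hundred per subclone, and keep those without flanking signal.

4. Count viral spots along alternating fibers. Convert continuous tracks to copies using the calibration, typically 2 kb/µm, divided by 7.9 kb. Use the highest counts because fibers break, remembering that long arrays may represent few cells. Fiber percentages are not copy percentages.

5. Check that the alternating count, f × total copies and flanking amplification agree.

6. Revisit the numerator by comparing fusion transcripts with total E6/E7 RNA, to see whether this locus explains the expression.

The subclones might have equally large, equally active mapped arrays and differ only in silent copies. The draft cannot yet distinguish that possibility from its own conclusion.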